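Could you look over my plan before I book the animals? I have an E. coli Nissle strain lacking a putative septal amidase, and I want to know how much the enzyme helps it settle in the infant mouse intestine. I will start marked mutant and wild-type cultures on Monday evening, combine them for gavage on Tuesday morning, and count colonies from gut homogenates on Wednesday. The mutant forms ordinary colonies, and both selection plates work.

Add a second group that receives both strains in exponential phase, at the same viable dose. Tuesday morning's cells will be stationary, a state in which a division mutant can look healthy and conceal even a severe colonization handicap.

Choose harvest times from each strain's growth curve, then plate both mixtures. For every pup, calculate log[(mutant/wild type out)/(mutant/wild type in)] and compare the groups directly. A difference means that the defect depends on inoculum phase. We do not know how common this is, but seeing abnormal cells only in your growing culture would make that second group especially important.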